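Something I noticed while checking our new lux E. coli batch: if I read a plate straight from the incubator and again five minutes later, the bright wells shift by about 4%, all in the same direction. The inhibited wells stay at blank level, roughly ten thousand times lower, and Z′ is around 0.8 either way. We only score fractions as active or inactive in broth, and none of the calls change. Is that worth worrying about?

No, that's fine for what you're doing. A 4% shift is tiny beside a ten-thousandfold gap between bright and inhibited wells, a Z′ of 0.8 is excellent, and your calls are the same either way.

The likeliest reason is that the plate is cooling, since lux output depends on temperature. Small changes in oxygen and continued growth can also move the bright wells together.

Use whichever timing is more convenient, keep it roughly the same between plates, and score against each plate's own controls. The new batch is good to use, so carry on screening.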